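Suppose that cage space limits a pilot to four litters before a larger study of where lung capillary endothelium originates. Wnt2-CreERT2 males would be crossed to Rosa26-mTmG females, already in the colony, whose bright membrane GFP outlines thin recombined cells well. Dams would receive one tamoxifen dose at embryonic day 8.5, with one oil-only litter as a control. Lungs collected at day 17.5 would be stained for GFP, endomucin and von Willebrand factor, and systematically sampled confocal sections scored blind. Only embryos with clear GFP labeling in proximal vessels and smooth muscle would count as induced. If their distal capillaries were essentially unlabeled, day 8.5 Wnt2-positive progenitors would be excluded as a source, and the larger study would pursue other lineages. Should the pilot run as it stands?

The result we'd act on is an absence of label, so let's see how a real capillary source could come out blank. Thin capillary cells are easy to miss, but membrane GFP, antibody staining and confocal imaging with endomucin take care of that. Nine days of division won't dilute a permanent genetic label. The oil litter checks for leak, and three induced litters should provide enough embryos to see a substantial contribution, provided its founders recombine.

Failed induction seems covered too, because we only count embryos with labeled proximal vessels and smooth muscle. But what does that establish? It shows that the ancestors of those cells had enough active CreERT2 to switch this reporter. Capillary ancestors could be a different subset, still Wnt2-positive but expressing less of it, and so making less CreERT2.

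That matters with a single tamoxifen pulse, because reporters differ in how easily they recombine, and mTmG is relatively demanding. Its brightness helps us see a cell after recombination, but does nothing to make recombination happen. We could get convincing proximal labeling from the strongest expressers while missing most weaker ones. We don't know that capillary progenitors express less Wnt2, but nothing here excludes it, and such embryos would pass our induction check and send the larger study away from a real source.

Could we just give more tamoxifen? A higher dose risks losing pregnancies we can't spare, and repeated doses blur the day 8.5 window. A more readily recombined reporter such as Ai14 tackles the problem with the same four litters. It can leak more, but the oil control is already there to show that. Its tdTomato also fills the cell, so we can score labeled cell bodies within endomucin outlines. Even then, a blank wouldn't exclude every weak expresser, though it would be much better grounds for moving on.

So I'd bring in Ai14 females in place of mTmG before using those cages, read tdTomato instead of GFP, and keep the rest of the pilot the same.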